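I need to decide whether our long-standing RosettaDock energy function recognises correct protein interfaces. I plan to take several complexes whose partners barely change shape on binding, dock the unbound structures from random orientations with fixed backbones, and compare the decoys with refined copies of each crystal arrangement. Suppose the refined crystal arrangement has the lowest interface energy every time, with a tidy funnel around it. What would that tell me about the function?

Most people would first add more random starts and, if the native still won, declare the function sound. That won't settle it for me. Even a hundred thousand or so such decoys can leave deeper non-native funnels almost unsampled. I am placing the native in its funnel while its rivals have to be found, so a faulty function could give me exactly that tidy plot.

I need a stronger search. ReplicaDock reaches lower refined energies at similar cost and often exposes those rivals. It changes several things besides adding replica exchange, so I'll copy all of it.

For each target, I'll run four low-resolution trajectories of five million unbiased Monte Carlo steps, with three temperatures spanning bound to unbound states and about 25% exchange. Every 1,000 steps, I'll attempt swaps and save poses. An encounter constraint with an 8 Å gap will keep the partners close, and two trajectories will have the contact reward capped at −10 Rosetta units.

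I'll discard only the hottest level and poses with interchain_cen above 10, then refine the remaining 36,000 or so. For the reference, I'll superimpose the unbound monomers on the known complex and run 1,000 identical refinements. Both sets go on one plot of interface energy against interface RMSD.

If a populated non-native funnel lies below the native, I must check that it persists with bound backbones and equal refinement effort, since my setup could have handicapped the native. A clearly deeper funnel that survives means the function fails that target.

This search can miss basins too, so the best verdict available is a provisional pass. I'll give that when the native stays lowest with unbound backbones and independent trajectories with the same cap setting populate the same regions. I'll record everything else as inconclusive.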